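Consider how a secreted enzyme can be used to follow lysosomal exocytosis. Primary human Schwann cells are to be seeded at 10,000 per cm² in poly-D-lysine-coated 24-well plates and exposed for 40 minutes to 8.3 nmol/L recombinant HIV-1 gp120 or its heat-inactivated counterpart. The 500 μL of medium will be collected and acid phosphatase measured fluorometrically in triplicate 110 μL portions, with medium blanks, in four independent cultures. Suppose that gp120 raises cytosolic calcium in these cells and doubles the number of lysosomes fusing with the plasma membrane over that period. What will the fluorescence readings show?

When a lysosome fuses with the plasma membrane, its soluble contents, including acid phosphatase, escape into the medium. The enzyme accumulates there over the 40 minutes, and with substrate in excess, the fluorescence it generates is proportional to the amount released. Each well holds roughly 19,000 cells, and each 110 μL portion samples 22% of their output, a modest amount suited to a sensitive fluorometric assay. The three portions measure pipetting precision, while the four cultures provide the biological replication.

Ruptured cells would also release acid phosphatase, so we should ask whether gp120 could raise the signal by killing them. It would have to breach appreciably more cells than the heat-inactivated protein does, and do so within 40 minutes. However, 8.3 nmol/L is only about 1 μg/mL of a soluble protein that acts through receptors and does not itself form pores. Any death that follows such signalling would generally take many hours, with membrane rupture coming late. The few cells damaged by changing the medium should be similar in both conditions. Lysis is therefore an unlikely source of any difference.

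The size of the rise follows from what else contributes to the reading. Medium blanks remove the fluorescence of the substrate and any phosphatase activity already in the medium. What remains is mainly cell-derived enzyme, and if the additional lysosomes carry a typical load, twice as many fusions will deliver twice as much. Any small release by other routes adds equally to both conditions and pulls the ratio somewhat below two.

Medium from gp120-treated cells will therefore fluoresce more strongly than medium from the heat-inactivated controls, approaching twice the control value after blank subtraction, and the increase will reflect lysosomal exocytosis.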